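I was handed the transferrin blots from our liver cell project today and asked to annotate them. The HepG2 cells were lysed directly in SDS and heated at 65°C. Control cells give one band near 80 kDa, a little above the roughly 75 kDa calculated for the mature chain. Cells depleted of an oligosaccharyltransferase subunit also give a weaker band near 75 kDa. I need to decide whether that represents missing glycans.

Could the preparation have made the upper band? I would worry about that with a protein containing many membrane helices, since heated SDS can turn most of it into an aggregate sitting just above the predicted mass. Transferrin is soluble and secreted, though, so I have no reason to add a cold membrane extraction.

I will provisionally label the upper band glycosylated and the lower one underglycosylated. Then I will digest both lysates with PNGase F beside enzyme-free controls. If the bands converge near 75 kDa only with enzyme, I will keep those labels.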